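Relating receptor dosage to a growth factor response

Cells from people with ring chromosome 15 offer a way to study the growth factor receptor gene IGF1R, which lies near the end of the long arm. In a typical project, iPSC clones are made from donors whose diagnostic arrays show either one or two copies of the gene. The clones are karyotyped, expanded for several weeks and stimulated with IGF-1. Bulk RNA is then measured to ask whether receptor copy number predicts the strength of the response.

The copy number that belongs in this analysis is that of the cells being stimulated. Reserve cells for DNA from every clone at the harvest used for RNA, and work at the earliest practical passage.

The diagnostic array and karyotype cannot replace this sample. After sister chromatid exchange, a ring may tear during division, losing or duplicating long stretches. A supposed two-copy clone can thus lack one IGF1R copy while displaying a ring in every metaphase. Conversely, cells may discard the ring and duplicate the intact homologue, giving a supposed one-copy clone two copies. Either can happen when the donor's fibroblasts are stable.

First, analyze each reserved sample on a copy-number array that includes SNP probes, and align the result with the donor's. Establish the noise and signal compression from regions whose dosage is known.

Second, turn each segment's corrected log2 ratio L into mean copies using C = 2 × 2^L. Where one copy has simply been lost, about 2 − C of the cells are affected. A value of C = 1.3 would imply about 70%.

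Third, place a clone in the one-copy or two-copy group only if its IGF1R segment matches that number within noise. Otherwise, use C as a continuous predictor or leave the clone out. Record gains separately.

Fourth, read the SNP genotypes. Two copies without heterozygosity anywhere on chromosome 15 signal uniparental isodisomy, which also alters the expression of imprinted genes. Search the rest of the genome for changes such as trisomy 12 or 17.

Finally, compare the array with metaphase counts. Marker chromosomes warn of fragmentation, although it can occur without them. The matched array settles disagreements about bulk dosage, because banding sees only dividing cells and resolves ring content poorly.

The evidence is too thin to predict which rings will stay intact. Test every clone, even if its sibling proved unchanged.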